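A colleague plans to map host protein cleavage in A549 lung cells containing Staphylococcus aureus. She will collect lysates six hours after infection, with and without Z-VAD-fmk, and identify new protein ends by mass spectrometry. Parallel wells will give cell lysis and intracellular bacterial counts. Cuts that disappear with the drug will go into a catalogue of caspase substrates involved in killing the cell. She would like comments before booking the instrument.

Add caspase-deficient A549 cells, infected without the drug alongside their parental line. The catalogue needs evidence about caspases that does not pass through Z-VAD-fmk, because this compound also inhibits purified staphopain A, a secreted S. aureus protease that hastens death in lung epithelial lines.

A cut that vanishes with treatment could therefore belong to a caspase, to staphopain A or to another host protease. Whether the drug reaches the bacterial enzyme inside cells has yet to be shown, but her design cannot exclude it. Nor will the colony counts help. In HeLa cells, losing staphopain A can remove most early lysis without detectably altering intracellular numbers.

She should try measuring both cleavage and lysis in the deficient cells. Cuts lost there require the missing caspase, although it may not make them directly. Reduced lysis would support the separate claim that killing needs that caspase, which cleavage alone cannot establish.

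My recommendation is to book the run once those samples are included, and to label cuts and death supported only by the drug "Z-VAD-fmk-sensitive".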